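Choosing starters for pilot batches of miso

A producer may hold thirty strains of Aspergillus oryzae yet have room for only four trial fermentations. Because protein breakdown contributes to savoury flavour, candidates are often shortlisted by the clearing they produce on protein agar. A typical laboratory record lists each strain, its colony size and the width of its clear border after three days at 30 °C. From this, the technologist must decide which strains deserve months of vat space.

Base the shortlist on plates grown for 3 days at 30 °C and then held for 7 days at 4 °C. Readings taken directly from the incubator are adequate only when clearing already reaches well past the colonies.

Otherwise, the border reflects a race between enzyme and mycelium. A fast strain can cover nearly everything it digests and be rejected despite ample secretion. Bringing the reading forward offers little remedy, since young colonies have released little protease. Refrigeration takes the mycelium out of the race, while enzyme in the agar continues its slow outward digestion.

Begin with replicate skim milk or casein plates of equal depth and composition. Omit nitrate if weak producers need to be seen. Inoculate each with a spot of about 1,000 conidia. When the three warm days end, mark the colony perimeter and take a photograph. Pack the plates to retain moisture and refrigerate them for the week.

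On the tenth day, read milk plates directly. Flood casein plates first with 0.4 M trichloroacetic acid, which precipitates the remaining protein and ends the reaction. Tabulate colony diameter C, outer clearing diameter H and halo width, (H − C)/2.

With an unfamiliar collection, rehearse the procedure and photograph the plates as they chill. Look for unchanged perimeters, a halo around an established producer and no clearing in uninoculated agar. Reduce the growth period if colonies crowd the dish, then apply one timetable throughout. Fungi that advance at 4 °C require another assay.

The timetable has not been shown to be optimal, and near ties should be treated as unresolved. Cold plates may flatter enzymes that diffuse readily or tolerate low temperatures, and protease regulation differs in koji. Before assigning vats, assay supernatants from the leading candidates at the pH and temperature of the intended process.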